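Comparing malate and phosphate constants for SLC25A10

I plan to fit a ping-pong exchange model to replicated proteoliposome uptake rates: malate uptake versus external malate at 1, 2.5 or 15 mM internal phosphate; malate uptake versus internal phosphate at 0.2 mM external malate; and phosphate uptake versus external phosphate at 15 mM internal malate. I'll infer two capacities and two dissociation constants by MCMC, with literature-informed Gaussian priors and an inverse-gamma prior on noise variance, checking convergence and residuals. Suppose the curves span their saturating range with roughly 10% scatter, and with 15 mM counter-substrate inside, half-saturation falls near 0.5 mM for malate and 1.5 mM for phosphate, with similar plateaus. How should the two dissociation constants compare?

Let's write out what the curves measure, with capacities Vm and Vp and dissociation constants Km and Kp. For a symmetric ping-pong carrier with rapid binding, the two half-cycle times add, giving 1/v = (1 + Km/[malate])/Vm + (1 + Kp/[phosphate])/Vp.

We can therefore recover only three combinations: Km/Vm, Kp/Vp and 1/Vm + 1/Vp. Every planned experiment exchanges malate for phosphate, so varying internal phosphate adds no fourth. Similar plateaus are expected even with very unequal capacities, because both directions include both steps.

With nearly saturating counter-substrate, our half-saturations give Kp/Km ≈ 3 × Vp/Vm. Equal capacities imply roughly 1 mM for malate and 3 mM for phosphate. If malate crosses three times faster, both constants are about 2 mM. If it crosses nine times faster, they are about 5 and 1.7 mM, reversing the order. All these fit equally well.

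Could the priors then decide the answer? Here they would, however small the scatter, and convergence and residuals could still look excellent.

So we cannot rank the dissociation constants from these data, although malate has the threefold lower apparent half-saturation. We should add malate/malate or, ideally, both self-exchange curves, using comparable active carrier amounts, to separate the capacities and identify the constants.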